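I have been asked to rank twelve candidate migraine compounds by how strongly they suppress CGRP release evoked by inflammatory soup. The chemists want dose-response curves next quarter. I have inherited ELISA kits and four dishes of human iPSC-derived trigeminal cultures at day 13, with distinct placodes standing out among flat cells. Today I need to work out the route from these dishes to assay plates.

I cannot rank inhibitors without evoked release, and that appears to depend on the flat cells. If I pick out the placodes, their neurons will lose CGRP, leaving nothing to inhibit. Around day 15, I will therefore dissociate each entire dish with Accutase and seed 200,000 total cells/cm² on Matrigel, in maturation medium containing 2 µM forskolin. Support for this is still thin, so at day 55 or later I will verify that soup raises CGRP severalfold over vehicle, at equal forskolin, and that 10 µM sumatriptan suppresses the rise before I test any candidates.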